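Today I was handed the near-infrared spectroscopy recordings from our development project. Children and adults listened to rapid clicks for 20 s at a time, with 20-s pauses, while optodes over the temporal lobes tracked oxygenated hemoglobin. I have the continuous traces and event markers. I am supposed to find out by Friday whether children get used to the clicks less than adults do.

My instinct is to compare late-minus-early values. But this instrument follows blood, as fMRI does, so each click's response can trail an undershoot. Those would add up and drag down the plateau while barely touching the initial peak. If children simply undershoot less, I would wrongly conclude that they adapt less. So I need the pauses too.

I'll subtract the −4 to 0 s baseline, once I've seen that it is stable, and stay in concentration-change units. For each person I'll average 4–6 s for the transient, 12–20 s for the sustained level and 26–30 s for the offset. Those are fMRI windows, so I'll check them on the combined trace before comparing ages.

If offsets might differ, I'll compare sustained levels in offset-matched children and adults, then fit sustained ~ group + transient + offset. I'll favor adaptation only if the gap holds with transients and offsets comparable by their confidence intervals, remembering that adjustment could erase something real.

I have little direct evidence for optical data, so I'll also simulate our click train without adaptation and see whether changing undershoot alone opens a gap.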